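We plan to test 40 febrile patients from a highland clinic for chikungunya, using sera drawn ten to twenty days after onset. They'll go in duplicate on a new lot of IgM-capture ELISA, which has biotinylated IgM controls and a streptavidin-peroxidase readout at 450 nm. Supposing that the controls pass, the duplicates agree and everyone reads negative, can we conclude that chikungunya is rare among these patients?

Consider whether your controls earn their signal in the same way as your samples. A control that joins a process partway through vouches only for the steps it uses. Anything it skips can break without changing its reading.

A patient's well turns colour only if captured IgM binds antigen, the antigen binds biotinylated detection antibody, and that binds streptavidin-enzyme. Your controls already carry biotin, so they need neither antigen nor detection antibody. If either is bad in this lot, infected patients will read negative, in excellent duplicate, on a plate that passes. You would find zero prevalence however common the infection was.

So that plate alone would support no conclusion. Accept negatives only when an independently confirmed chikungunya IgM serum reads positive in the same run. Choose one that is weak but consistently positive, because a strong one can hide a partial loss, and include a negative serum too. Before using patient samples, screen the lot with 8 to 10 known sera spanning negative, weak and strong. Whenever your known positive fails, reject the run, whatever the kit controls say.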